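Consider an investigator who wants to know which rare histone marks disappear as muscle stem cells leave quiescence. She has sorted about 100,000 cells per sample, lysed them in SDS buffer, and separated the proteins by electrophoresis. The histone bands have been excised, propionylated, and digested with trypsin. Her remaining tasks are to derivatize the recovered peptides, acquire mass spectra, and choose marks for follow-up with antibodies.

A missing mark is hard to interpret unless labeling is nearly complete. The in-solution phenyl isocyanate (PIC) recipe, 1% for 60 minutes, leaves gel-extracted peptides partly unlabeled, so rare forms can sink below detection. Extra time alone cannot be assumed to help enough. Extract without formic acid and buffer to pH 8.5. In a fume hood, add 3 µl of fresh 5% (v/v) PIC in acetonitrile per 10 µl, then incubate for 90 minutes at 37 °C. Support for these conditions is limited, so check spare gel-processed material for unlabeled peaks before shortlisting marks.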